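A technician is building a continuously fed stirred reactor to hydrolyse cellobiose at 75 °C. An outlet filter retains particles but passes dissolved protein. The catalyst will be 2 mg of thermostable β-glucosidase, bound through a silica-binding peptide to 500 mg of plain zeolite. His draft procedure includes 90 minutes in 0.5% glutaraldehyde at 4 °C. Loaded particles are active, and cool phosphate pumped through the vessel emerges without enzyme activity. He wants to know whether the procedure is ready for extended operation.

**Question 1. Does the inactive outflow show that the enzyme is permanently attached?**

It does not, because the peptide alone would give that result. Its grip is reversible, and any enzyme that lets go during operation can pass the filter. Glutaraldehyde cannot bond protein to a mineral without amines, so it must connect enzyme molecules to each other. After a short, chilled exposure to 0.5%, expect as much as half or so to remain removable. Even 3% can fall short. The dose chosen to protect activity thus risks letting the catalyst wash away.

**Question 2. How should he prepare the catalyst?**

With only one charge available, he should use 10% glutaraldehyde. He first washes the loaded zeolite in 50 mM phosphate, pH 6. At 100 µL per 5 mg, he needs 10 mL of treatment solution. The volume of 25% stock is 10 mL × 10 ÷ 25, or 4 mL, with buffer supplying the other 6 mL. He rotates the suspension for 1.5 hours at 4 °C, then washes it three times with 50 mL of buffer.

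Experience with this concentration is confined to a few thermostable glycosidases. Given spare enzyme, he should try small portions from 0.5% to 10% and take the lowest that retains the enzyme in active form. A warmer, longer or more alkaline treatment would need its own titration.

**Question 3. What should he verify before a long run?**

He should expose a sample to 1 M betaine, pH 6, for five minutes at room temperature, three times over. A portion set aside before crosslinking serves as the control and should give up its enzyme. He then assays the starting material, liquids and solids. Activity in the treated sample's liquids means that linking is incomplete, while a shortfall in the total suggests inactivation or poor substrate access.

Finally, he should follow both materials through repeated hot reactions with cellobiose. Clumping should make the treated particles easier to filter, but it may slow conversion.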